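Fluorescence anisotropy is meant to measure a protein by how much it slows a glowing probe's tumbling. In cell extracts, leftover DNA and RNA also raise the reading, probably by thickening the liquid, and so imitate the protein.

Halos on oil-misted agar are used to rank bacterial surfactants. Yet a potent strain can leave a small halo, probably because its molecules dissolve poorly and stay close. Both readings reward something besides their target.

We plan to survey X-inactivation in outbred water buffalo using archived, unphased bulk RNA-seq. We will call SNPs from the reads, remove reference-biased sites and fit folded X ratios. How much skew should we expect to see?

This ratio is another proxy, and proxies flatter samples rich in anything else that lifts them.

- Anisotropy and halo width correspond to the X ratio.
- Protein amount and surfactant activity correspond to true skew.
- Nucleic acids and mobility correspond to allelic imbalance throughout a sample.

Some public cattle libraries carry that imbalance despite bias filtering, possibly from mixed genotypes. For buffalo it is a suspicion: the survey may exaggerate skew, by an amount we cannot predict.

Even uniform imbalance along the X therefore cannot establish skewed inactivation. Put two autosomes of about the X's size through the identical pipeline in each sample. Confirm that balanced buffalo autosomes give the usual 0.50–0.60, and discard any sample in which either reaches 0.60 before converting X ratios to cell fractions.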